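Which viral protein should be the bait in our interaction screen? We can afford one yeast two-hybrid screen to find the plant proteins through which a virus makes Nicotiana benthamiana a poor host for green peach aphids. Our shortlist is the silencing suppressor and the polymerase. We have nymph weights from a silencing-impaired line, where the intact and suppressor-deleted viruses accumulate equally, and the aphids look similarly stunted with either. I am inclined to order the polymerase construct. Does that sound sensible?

Hold the order until you know why each group is stunted. Impairing silencing can turn a plant that discourages feeding into one that appears toxic. Your two viruses could thus give the same weight by different routes, and you want the bait behind the route used in ordinary plants.

Set up wild-type and impaired plants with mock, intact and deleted virus, and verify accumulation. In each group, weigh at least 24 one-day-old nymphs before and after five days, taking ln(final weight/initial weight)/5 as the daily relative growth rate. Then rehouse them all on healthy wild type and measure that rate again. Score recovery against rehoused mock aphids from the same genotype.

Separately, wire about 15 adults per group for 12-hour electrical penetration graphs. Compare phloem ingestion with the corresponding mocks across the full trace and each six-hour block, so that you catch late changes.

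Stunted groups that ingest less and then recover were deterred. Those that ingest at least normally and fail to recover probably met something toxic. Any other pairing is inconclusive. If you have a candidate deterrent, quantify it and check whether blocking its synthesis removes the resistance.

Now choose by comparison with intact virus on wild type. If the deleted virus at full titer recreates that mechanism, look beyond the suppressor for the trigger, although the suppressor may still sustain accumulation. A different mechanism seen only with intact virus on impaired plants is a latent suppressor activity, and screening for it would answer another question.

Even excluding the suppressor does not establish the polymerase. Test plants expressing the proteins individually and in pairs, including any overlapping product clipped by the deletion, because a partner can mask a protein's effect. The supporting evidence is narrow, comes from Arabidopsis and varies with virus strain, so use your own strain and aphids throughout.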